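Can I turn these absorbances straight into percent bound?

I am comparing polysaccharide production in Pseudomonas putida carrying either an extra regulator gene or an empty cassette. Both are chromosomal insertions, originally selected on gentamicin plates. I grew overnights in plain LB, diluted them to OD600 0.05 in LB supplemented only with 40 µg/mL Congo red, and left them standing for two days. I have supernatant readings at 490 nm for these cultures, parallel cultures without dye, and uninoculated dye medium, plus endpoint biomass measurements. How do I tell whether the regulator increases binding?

Best answer: Yes, the usual calculation applies.

These readings can mislead when gentamicin shares a tube with Congo red, typically because someone is maintaining a plasmid. The antibiotic can precipitate the dye, which then spins down and gets counted as bound. Your gentamicin was used only on the original selection plates. Neither the overnights nor the assay medium contained it, so that problem does not arise and you can use the data you have.

Here is the whole procedure, most of which you have already done.

1. Start both strains at the same density in the same batch of dye medium, with dye-free cultures and uninoculated dye medium alongside.
2. Incubate all the tubes together without shaking.
3. Break up any pellicles, spin at 14,000 × g for five minutes, and read each supernatant at 490 nm against plain LB.
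4. Call the reading from a culture with dye S, the reading from the same strain without dye B, and the reading from uninoculated dye medium C.
5. Work out percent bound = 100 × [1 − (S − B)/C] for each replicate. Subtracting B removes the absorbance of anything the cells secreted, and dividing by C gives the fraction of dye still dissolved.
6. Look at your endpoint biomass. If the strains grew differently, divide percent bound by biomass, since a larger population can take up more dye without making more polysaccharide per cell.
7. Compare the regulator strain with the empty-cassette strain, showing the spread among independent cultures.

Take care to use each strain's own B, because a regulator can change pigment secretion as well as matrix production. With chromosomal insertions, you have no plasmid retention to measure.

If the regulator strain consistently removes more dye for its biomass, report increased Congo red binding, consistent with more exopolysaccharide.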